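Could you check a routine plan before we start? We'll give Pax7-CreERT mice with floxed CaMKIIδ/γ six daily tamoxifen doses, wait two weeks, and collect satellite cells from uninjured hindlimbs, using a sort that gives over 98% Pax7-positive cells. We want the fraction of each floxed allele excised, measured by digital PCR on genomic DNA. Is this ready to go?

Most people would worry about fibroblasts contributing intact alleles, but your purity leaves little room for that.

What catches my eye is the short interval between switching something off and measuring. Suppression often leaves a working remainder, as when an anion current in neutrophils, supposedly silenced by replacing chloride, keeps flowing on the substitute ions. In your system, preliminary evidence suggests that CaMKII protein can outlast its gene by three months in resting satellite cells. That could hide a repair defect, which is why a regeneration study calls for a preparatory injury, full recovery, a blot confirming loss, and then a second injury.

To mislead, though, the remainder has to feed into the measurement. You are counting DNA molecules, and an excised allele scores as excised however much kinase surrounds it. Your cells may well contain CaMKII, but your answer will be the same. Sort at two weeks and run the PCR as planned.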